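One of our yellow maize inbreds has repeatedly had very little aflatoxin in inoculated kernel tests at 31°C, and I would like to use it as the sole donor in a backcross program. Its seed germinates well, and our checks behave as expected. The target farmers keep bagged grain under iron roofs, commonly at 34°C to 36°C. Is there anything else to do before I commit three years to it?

Screen it hot first. Resistance seen at 31°C can vanish at your farmers' storage temperatures, where Aspergillus flavus still makes ample toxin. Few lines have been examined, so test yours directly.

Incubate intact, viable kernels of the donor, some alternatives and both checks at 31°C and 36°C concurrently, keeping everything else identical. Use three replicates in each of two runs, and compare log toxin within each temperature. Commit only if the donor stays low at both. If it approaches the susceptible check when hot, choose an alternative that holds up.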